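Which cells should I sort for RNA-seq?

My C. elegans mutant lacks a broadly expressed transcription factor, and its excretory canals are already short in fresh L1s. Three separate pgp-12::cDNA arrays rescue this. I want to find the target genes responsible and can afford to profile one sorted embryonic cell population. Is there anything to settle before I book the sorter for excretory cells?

**Best answer:** Settle where the factor acts, or you might sequence a cell that only responds to a defect next door. Despite their reputation, pgp-12 and glt-3 promoters also express in other embryonic tissues, and an L1 canal reflects embryonic events. All three arrays share a promoter, so their agreement does not prove autonomy. False rescue has not been demonstrated, but checking is cheaper than sequencing.

Look at a reporter for your exact fragment, at similar copy number, across whole embryos before and during outgrowth. If you see other cells, switch to the T28H11.8 promoter (785 bp upstream of the start codon), detected only in the excretory cell from threefold onward. Rescue with that supports your sort. No rescue could simply mean expression came too late.

You can also deplete the endogenously ZF1-tagged factor with T28H11.8-driven ZIF-1. Check hatching and canals in tagged animals without the driver, since the embryo's own ZIF-1 removes tagged proteins from early somatic cells. If your factor is required that early, work in zif-1(gk117).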